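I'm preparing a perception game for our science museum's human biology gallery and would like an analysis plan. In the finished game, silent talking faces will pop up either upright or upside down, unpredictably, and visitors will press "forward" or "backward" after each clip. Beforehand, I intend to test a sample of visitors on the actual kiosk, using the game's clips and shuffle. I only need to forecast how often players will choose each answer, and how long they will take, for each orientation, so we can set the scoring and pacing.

Your shuffled test is the right one for this purpose.

Extra work is needed when someone wants to interpret bias or speed as a property of face processing. When orientations are mixed, upright faces attract more "forward" answers and slightly quicker responses, whereas neither difference is evident in separate blocks. That kind of claim therefore calls for a blocked control. You, however, are forecasting behavior in a game that will itself be mixed. Whatever causes those differences, they belong in your forecast, and testing the orientations separately could leave them out.

1. Recruit from ordinary gallery visitors, and give them the instructions, practice and round length that players will get. This keeps the sample representative of real play.

2. Use the game's own shuffle and proportions of forward and backward clips. Save the clip, orientation, true direction, answer and response time on every trial.

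3. Note which clips contain a blink. Those without one are harder to judge and attract more "forward" answers, so your forecast depends on keeping the same selection of clips.

4. For each visitor and orientation, calculate H, the share of forward clips answered "forward", and F, the share of backward clips answered "forward". If a fraction p of the game's clips run forward, the expected share of "forward" answers is pH + (1 − p)F, and expected accuracy is pH + (1 − p)(1 − F).

5. Average those forecasts across visitors, with confidence intervals, separately for each orientation. Expect people to tell the directions apart better with upright faces.

6. Plot the response times for each orientation. Look at the slow end as well as the middle, since the pacing has to suit slower players too.

Describe the results as predictions for this game, and set the scoring and pacing directly from the shuffled data.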